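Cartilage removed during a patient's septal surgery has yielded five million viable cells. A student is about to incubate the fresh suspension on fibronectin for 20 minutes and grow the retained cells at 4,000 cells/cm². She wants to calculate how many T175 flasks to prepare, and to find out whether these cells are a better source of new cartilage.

Most people would multiply the input by a progenitor frequency of 1%, predicting 50,000 cells. That assumes only progenitors bind.

Let f be the progenitor fraction, a their probability of attaching, and b that probability for other cells. The retained fraction is p = fa + (1 − f)b. With f near 0.01, the first term cannot exceed 0.01. Yet septal p can be around 0.55, about five times the articular value, so the second term dominates.

She should therefore expect 5 million × 0.55 = 2.75 million cells, needing about 690 cm². Allowing for 70% attachment gives 875 cm², or five T175 flasks.

Progenitor purity is fa/p, at most about 2% under these assumptions. This fits with retained cultures resembling unattached and unsorted ones in growth and standard stem markers, and offering no established matrix gain over unsorted cells.

She should compare all three at one passage for three-dimensional matrix, adding collagens I and II and three-lineage differentiation, where findings conflict. Because laboratories do not all agree, she should also verify p by counting across several donors.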